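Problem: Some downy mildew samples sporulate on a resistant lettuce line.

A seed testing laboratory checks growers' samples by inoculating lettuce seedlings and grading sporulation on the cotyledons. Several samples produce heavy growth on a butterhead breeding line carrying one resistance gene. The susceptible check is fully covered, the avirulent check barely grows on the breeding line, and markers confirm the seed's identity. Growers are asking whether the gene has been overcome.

Possible causes: The samples may be virulent, or the butterhead background may support only a feeble response from the gene. A feeble response can stop one avirulent isolate and let another through, so normal checks fit both explanations.

Action: Obtain a homozygous line in which that same gene is strongly expressed. Confirm that it restricts several known avirulent isolates and is susceptible to a virulent one. Then inoculate the doubtful samples onto this line, its parent lacking the gene, and the butterhead together. Grade individual seedlings early and late, since fading resistance or mixed reactions can signal weak expression.

Interpretation: Heavy sporulation on both the strong line and its parent indicates virulence. Clear resistance on the strong line with a fully diseased parent indicates avirulence, whatever the butterhead shows. Poor growth on the parent means the run must be repeated.

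Meanwhile, tell growers the result is unresolved. This advice draws on limited canola blackleg evidence, and the paired lines will reveal whether lettuce behaves similarly. Seedling reactions do not establish field performance.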